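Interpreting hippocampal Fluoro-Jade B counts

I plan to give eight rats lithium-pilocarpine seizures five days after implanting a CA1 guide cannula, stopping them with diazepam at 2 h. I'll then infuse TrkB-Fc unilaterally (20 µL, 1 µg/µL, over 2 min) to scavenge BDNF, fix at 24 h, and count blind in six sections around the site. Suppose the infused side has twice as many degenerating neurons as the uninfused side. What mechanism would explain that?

Consider what a CA1 neuron beside your cannula goes through. It has had five days to recover from implantation, which probably left only a narrow damaged track. It then endures two hours of seizures, leaving it loaded with calcium and short of energy. Just as diazepam quiets things, 20 µL arrives in two minutes.

A rat hippocampus occupies roughly 40–50 µL, with only about a fifth of that extracellular, so you are delivering around twice its entire extracellular volume. Usual infusions are about 0.5–2 µL at 0.1–0.5 µL per minute, whereas yours runs at 10 µL per minute. The neuron is stretched, its processes may tear, and its capillaries are compressed when it most needs oxygen. By 24 hours it can be Fluoro-Jade B positive regardless of BDNF. Its counterpart across the midline escapes this local insult, and your sections sample exactly where the insult is greatest. That could easily double the count.

Meanwhile, much of the fluid will escape up the track or into the ventricles, potentially carrying TrkB-Fc to the other side, so that side is not reliably untreated either.

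The likeliest explanation is therefore pressure injury from the infusion, compounding seizure damage. Loss of protective BDNF–TrkB signalling is possible, but this comparison cannot show it. Reduce the dose volume to about 1–2 µL at 0.1–0.2 µL per minute, concentrating the protein if needed, and give matched control Fc through an identical contralateral cannula. Include infused rats without seizures, and check protein spread and reduced TrkB phosphorylation. An excess persisting over control Fc would support a protective role for BDNF.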